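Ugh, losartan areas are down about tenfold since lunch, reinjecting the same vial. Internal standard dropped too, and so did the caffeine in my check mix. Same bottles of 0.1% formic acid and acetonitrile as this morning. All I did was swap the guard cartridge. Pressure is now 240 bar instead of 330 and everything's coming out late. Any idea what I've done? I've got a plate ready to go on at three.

You've almost certainly got a leak at the guard. Some of the flow is escaping before the column, taking sample with it, which explains the lower pressure, late peaks and smaller areas for everything.

With the pump running, hold a dry tissue against the holder and both fittings for a minute. Check inside the column oven too, where a leak can evaporate without dripping.

Then stop the flow, let the pressure fall and open the holder. Check that the cartridge is the right type, correctly oriented and seated squarely, and that no seal came out with the old one. Reassemble it, pushing the tubing fully into each port as you tighten. Replace any damaged ferrule rather than forcing it.

If it still leaks, refit the old cartridge, or bypass the guard if your samples are clean enough. If everything is dry and the pressure stays low, make sure the purge valve is closed, then purge both channels in case air got in during the swap.

Once you're back near 330 bar, equilibrate for ten column volumes and inject the check mix twice. If retention and areas match this morning's, put the plate on. This should take about half an hour. Anything run since the swap will need reinjecting, so add it to the end of the queue.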